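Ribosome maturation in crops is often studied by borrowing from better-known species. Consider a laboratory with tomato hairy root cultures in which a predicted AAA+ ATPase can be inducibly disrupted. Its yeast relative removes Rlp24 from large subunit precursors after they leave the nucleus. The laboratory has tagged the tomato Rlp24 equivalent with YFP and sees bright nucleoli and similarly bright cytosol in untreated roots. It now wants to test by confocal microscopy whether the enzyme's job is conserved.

Most investigators would induce the disruption and wait for the tagged substrate to build up in the cytosol. The bright baseline makes that test unreliable, because fluorescence counts unbound protein along with protein trapped on ribosomes. Arabidopsis RPL24C-YFP has the same starting pattern and actually loses cytosolic signal when its release is blocked.

A low baseline is worth more than a direct substrate. The preferred Arabidopsis reporter is YFP-NOG1-1, which normally resides in the nucleolus and, judging from yeast, cannot recycle until RPL24C has left. Its support is modest, so a tomato version needs its own validation.

Tag the tomato NOG1 homolog at its N terminus. Verify that untreated cytosol is nearly dark, and test shuttling by nuclear retention with leptomycin B. Photograph induced and control meristems under identical conditions, starting at about three days. The score is the gain in background-corrected mean cytosolic intensity, judged against the scatter of controls.

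Finally, establish retention directly. Mass spectrometry of cytosolic 60S gradient fractions, normalized to total signal, should reveal enrichment of the RPL24C, NOG1 and BUD20 homologs.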